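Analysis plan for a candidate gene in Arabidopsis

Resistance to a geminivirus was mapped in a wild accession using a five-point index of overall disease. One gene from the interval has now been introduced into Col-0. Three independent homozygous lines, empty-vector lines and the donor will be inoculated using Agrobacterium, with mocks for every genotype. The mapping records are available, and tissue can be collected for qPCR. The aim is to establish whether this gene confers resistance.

We will score every symptom separately and judge it against susceptible controls and viral load, without requiring the donor's health. One gene can reduce virus tenfold or more and largely prevent chlorosis while curling continues. The overall index would then mostly report curling and understate resistance.

1. We will review the mapping records first. If progeny homozygous for the resistant locus were sicker than the donor, we will expect incomplete protection. Intermediate heterozygotes will suggest a dosage effect.

2. A scorer blind to genotype will assess ten plants per line, enough to reveal large effects, against matching mocks. Chlorosis, curling and any other prominent symptom will each receive 1 (absent), 2 (faint), 3 (clear on at least two leaves), 4 (widespread) or 5 (severe throughout). We will use neither sums nor maxima.

3. Scoring will take place at 10, 14 and 28 days, adjusted to progress in controls, because early differences can vanish and green plants can yellow later.

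4. Each line will be compared with empty-vector controls by a Mann–Whitney test for each symptom, with Holm correction across lines, symptoms and dates.

5. We will quantify viral DNA in young leaves and calculate fold reduction as control load divided by line load. Evidence that symptoms respond unequally is limited to one gene, host and virus, so we will check which ones track load here.

6. We will conclude resistance if independent lines reproducibly show less virus and at least one reduced symptom. Persistent symptoms will be reported as incomplete protection, and milder disease with unchanged load as possible tolerance. Any symptom chosen after inspection will be specified before the repeat.

7. A positive result will be confirmed by bombardment, since the gene might merely obstruct Agrobacterium delivery. A negative result will be accepted only after checking the splice isoform and protein accumulation.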